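An immunologist would naturally assume that stored rabbit antibodies make a fair comparator for a new vaccine, provided everything is assayed together. Yet cohorts given an identical vaccine can differ in antibody potency, for unknown reasons, so a cohort difference can pass for a vaccine difference.

Likewise, the neural network layer that best matches a brain region can be consistent across listeners, yet change with the scoring metric. Adding listeners never exposes this. In both cases, repetition leaves an influential choice untouched.

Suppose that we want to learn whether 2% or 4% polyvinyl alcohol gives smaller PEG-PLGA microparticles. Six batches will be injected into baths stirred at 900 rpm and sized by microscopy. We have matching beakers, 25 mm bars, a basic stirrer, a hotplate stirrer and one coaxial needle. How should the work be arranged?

Two instruments are available for the step that determines the outcome. Repeats on either share its bias, which therefore never appears in their scatter. Give each concentration its own stirrer, and the stirrer becomes our rabbit cohort or scoring metric, able to invent or conceal a surfactant effect.

Stirrer models at identical settings can give mean diameters about a third apart, probably by agitating differently. The evidence is too thin to predict the direction, but neither tight replicates nor a calculation from speed excludes the effect. Make three independent batches per concentration on one stirrer, keeping vessel, bar and needle fixed. If both stirrers are needed, run both concentrations on each and check that the difference appears within each.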